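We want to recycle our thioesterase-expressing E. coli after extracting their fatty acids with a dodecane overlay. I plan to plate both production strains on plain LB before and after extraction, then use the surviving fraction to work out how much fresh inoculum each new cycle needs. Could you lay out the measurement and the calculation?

A survival figure comes from two plate counts, each of which includes only the colonies visible when someone looks. Some fatty acid producers reportedly go on yielding new colonies for about five days when kept at room temperature after a night at 37°C, although a near relative needs just two nights. Reading once in the morning could therefore make you replace cells that can still grow. Extraction might also alter the timing, so don't assume that the error cancels in the ratio.

1. Plate dilutions from before and after extraction, along with a non-producer and a blank.
2. After one night at 37°C, mark the colonies and move the plates to room temperature, wrapped to prevent drying.
3. Recount on days two and five, and continue if numbers are still climbing. Don't write off a slow strain, since it may finish well ahead.
4. Multiply each final count per mL by its culture volume to get total colony-forming units. Survival is the total after extraction divided by the total before.

Set each strain's top-up to the colony-forming units the next cycle requires minus the final total recovered.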